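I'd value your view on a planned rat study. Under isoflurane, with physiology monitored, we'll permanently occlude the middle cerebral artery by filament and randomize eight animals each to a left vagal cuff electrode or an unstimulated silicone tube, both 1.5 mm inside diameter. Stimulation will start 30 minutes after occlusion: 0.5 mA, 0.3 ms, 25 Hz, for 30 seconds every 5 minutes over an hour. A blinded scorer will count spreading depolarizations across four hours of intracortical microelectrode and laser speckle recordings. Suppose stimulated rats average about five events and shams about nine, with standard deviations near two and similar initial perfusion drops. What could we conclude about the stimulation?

Let's follow the cortex at the edge of the ischemic territory. Within minutes of occlusion it loses much of its supply, and the first depolarization probably passes before we stimulate. The surviving rim then hovers near threshold, firing further waves for hours whenever demand outruns supply. So at 30 minutes there is still vulnerable tissue to influence. Any events before then should be similar in both groups and would only dilute the effect.

That tissue is also bathed in isoflurane, which tends to suppress depolarizations. Both groups receive it, however, and nine events in shams shows that plenty remain. We would need consistently deeper anesthesia in stimulated rats to explain a near halving, which is unlikely with a common regimen and monitored physiology.

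Now we move to the nerve. It is dissected and enclosed in both groups, at the same inside diameter, so handling and compression should be comparable. Every five minutes the stimulated rat may also have a brief fall in heart rate and pressure. Those dips would tend to provoke depolarizations in marginal tissue, so they are a poor explanation for fewer.

Finally, could we count fewer waves because the tissue at our electrode has died? A terminally depolarized site does stop producing events, but we would see a sustained DC shift, and speckle would show waves continuing elsewhere. With similar initial perfusion drops and both readouts, a hidden worsening of that size is unlikely.

We could therefore conclude that this stimulation reduces spreading depolarizations over the four hours in anesthetized rats with permanent occlusion. The reduction is about four events, or 44%, with a standard error near one and a rough 95% interval of two to six events. We would not yet have shown the pathway responsible, smaller infarcts or better recovery, so infarct volume and neurological outcome are the natural next measurements.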